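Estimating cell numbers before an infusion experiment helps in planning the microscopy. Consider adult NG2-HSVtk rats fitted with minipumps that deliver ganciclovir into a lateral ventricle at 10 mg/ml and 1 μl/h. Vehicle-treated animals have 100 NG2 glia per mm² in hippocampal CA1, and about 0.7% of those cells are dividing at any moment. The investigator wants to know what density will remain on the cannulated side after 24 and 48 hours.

Multiply control density by about 0.15 for one day and by less than 0.01 for two. At this dose, 240 μg daily, that leaves roughly 15 cells per mm² and then fewer than one. Do not adjust these estimates upward for the low resting division rate. Surviving NG2 glia divide to replace the dead and so become drug-sensitive themselves, apparently fast enough to consume almost the entire population. Because findings vary between laboratories, confirm the prediction by counting NG2/Olig2 double-positive cells in a pilot group.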